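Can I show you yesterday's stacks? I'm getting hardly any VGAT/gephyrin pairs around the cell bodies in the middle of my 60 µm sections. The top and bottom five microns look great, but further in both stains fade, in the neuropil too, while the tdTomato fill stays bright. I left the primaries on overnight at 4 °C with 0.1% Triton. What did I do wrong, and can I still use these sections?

From your description, the antibodies almost certainly didn't reach the middle. Both stains fade in the neuropil too, while tdTomato, which needs no antibody, stays bright, so neither missing synapses nor light loss fits well. One cold night in 0.1% Triton is often too little for 60 µm sections. You can confirm it with a side view of a full stack, where two bright faces and a dim core mean poor penetration.

Next time, stain free-floating with gentle shaking. Block for two hours in 5 to 10% normal serum with 0.3% Triton, and keep that Triton in the antibody solutions. Give the primaries about 72 hours at 4 °C, with 0.02% azide, and the secondaries overnight, since they have to travel just as far. Allow about 300 to 500 µl per well for two or three sections so the antibody isn't depleted. If you can cut more, 30 to 40 µm is much easier.

If the core stays dim, suspect heavy fixation and shorten the postfix to about two hours. For tissue already fixed, try citrate at pH 6 and 80 °C for 20 to 30 minutes. Heat can destroy tdTomato fluorescence, so include an anti-RFP antibody.

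Yes, the sections are still usable. Plot puncta density against depth for each channel, then choose a window where both are flat, probably about 2 to 5 µm below the surface, skipping the damaged cut face. Use the same window for every animal, take somata sectioned near their middle within it, and report pairs per length of perimeter. Yesterday's stacks won't give you valid whole-cell totals.

If you need whole cells and used an aqueous mountant that doesn't set, soak off the coverslips in PBS and restain with the longer protocol. Try one section first, check that the depth profile is now flat, and avoid pooling restained sections with the originals.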